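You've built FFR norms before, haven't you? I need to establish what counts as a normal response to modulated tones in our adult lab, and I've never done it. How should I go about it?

I haven't built any myself, but the usual approach is to freeze one protocol and measure its spread in screened listeners.

- Start with a 500 Hz carrier, fully modulated at 93 Hz, at 75 dB SPL through inserts, collecting 3,000 alternating-polarity sweeps. On 50 Hz mains, use 520 Hz to avoid a harmonic.
- Recruit 40 to 60 adults matching your study ages, with thresholds of 20 dB HL or better. Formal reference intervals need about 120.
- Measure envelope amplitude (polarities added), carrier and sideband amplitudes (subtracted) and noise, testing detection against neighbouring frequency bins.
- Accept the carrier or either sideband (carrier ± 93 Hz), since healthy listeners occasionally show a sideband without a detectable carrier. Exclude mains harmonics and correct for multiple tests.
- Use the fifth percentile as a provisional lower limit, keeping nonresponders in.
- Retest 15 people to establish repeatability.

Pilot with clamped-tube runs to exclude artefact, and set a noise ceiling so that noisy recordings count as inconclusive rather than abnormal.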